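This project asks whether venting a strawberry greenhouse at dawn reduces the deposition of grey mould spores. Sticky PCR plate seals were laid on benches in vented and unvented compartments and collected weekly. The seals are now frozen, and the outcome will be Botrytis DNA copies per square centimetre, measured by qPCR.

Each seal will be sampled by placing a loosely folded 3 × 1 cm piece directly in a PowerSoil Pro bead tube with 800 µL of lysis buffer. Before purification, it will receive two rounds of three 45-second beatings at 4.5 m/s, with 15-second rests and icing after each round.

We will avoid extracting evaporated acetone or ethanol washes, because both compartments could then falsely test negative. Spiked seals must first show intact adhesive after beating and yields close to those of directly pipetted spores, since recovery needs confirming for this fungus.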